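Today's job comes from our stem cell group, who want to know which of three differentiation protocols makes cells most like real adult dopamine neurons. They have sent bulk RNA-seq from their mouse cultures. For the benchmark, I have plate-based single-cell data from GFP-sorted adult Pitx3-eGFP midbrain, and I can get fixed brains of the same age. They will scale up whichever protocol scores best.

The obvious move is to merge every GFP-positive cell into one profile and correlate each culture with it. But that could reward a protocol for making the wrong neurons. Pitx3-eGFP includes a Dat-low population that is only about half dopaminergic. It can swell from roughly a tenth of labelled cells to more than half during isolation, possibly because long-projecting dopamine neurons survive poorly. A quarter of my benchmark could be glutamatergic or GABAergic cells without dopamine machinery.

So I will build the benchmark before scoring anything. I will keep clusters expressing Th, Slc18a2 and Slc6a3 (Dat) together and sum their counts by animal. Dat-low clusters become separate comparators, split by whether they express Th.

I also need the fixed brains, since I have little basis for assuming how skewed our sort is. I will label GFP, TH and Slc6a3 from the midline outwards and set tissue proportions beside sorted ones. Any combined dopamine benchmark will take its weights from tissue. Then I will score the cultures, stating which subtypes each score represents.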